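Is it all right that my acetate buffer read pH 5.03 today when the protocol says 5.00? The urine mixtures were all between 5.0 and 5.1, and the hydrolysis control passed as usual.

Yes, that's fine. A difference of 0.03 is within ordinary pH meter uncertainty and too small to matter to the hydrolysis. Your urine mixtures were at the right pH and the control passed, so record 5.03, keep the results and carry on using the buffer as it is.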